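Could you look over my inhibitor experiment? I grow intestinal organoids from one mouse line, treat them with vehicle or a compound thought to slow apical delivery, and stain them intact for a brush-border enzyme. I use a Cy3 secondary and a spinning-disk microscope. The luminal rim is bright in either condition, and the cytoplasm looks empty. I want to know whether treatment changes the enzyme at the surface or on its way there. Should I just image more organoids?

More organoids won't help if the traveling pool is below detection. With blank cytoplasm in your vehicle controls, you have no way to see depletion, and slowed delivery may still keep the rim bright. Your current stain therefore favors a finding of no effect.

Split each condition in two. Keep Cy3 for the rim, and use enzymatic amplification on the other half for the cytoplasm.

Once the primary incubation ends, wash in PBS containing 0.01% Tween-20, five times for 30 minutes each. Refix for 20 minutes with 4% paraformaldehyde, rinse and block again. Leave the organoids overnight at 4°C in a 1:250 biotinylated secondary against your primary's host.

Next morning, wash the same way. Let avidin and biotinylated peroxidase from the Vectastain Elite ABC kit stand together for 20 minutes, each at 1:100 in block without azide, which inhibits peroxidase. Add this for 25 minutes, then wash for 5 minutes at least four times. Add fluorescent tyramide, 1:50 in prewarmed amplification buffer, for 20 minutes. End the reaction with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and change that buffer several times. Mount in antifade and take optical sections of about 0.8 µm through entire cells.

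The step that matters most is a pilot on vehicle organoids. Tune antibody dilution and development until the cytoplasm is clearly above background but short of a plateau, then hold those conditions for both treatments. Confirm that the signal falls in organoids deficient in the enzyme. Include a no-primary well to catch secondary binding and endogenous biotin or peroxidase.

Score rim and cytoplasm independently. The amplified signal is nonlinear and spreads locally, so avoid fold changes and vesicle counts. These conditions have only qualitative support from another tissue, so let your side-by-side stains decide whether they transfer.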